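Dear student,

When does faint staining mean little protein? A bacterial surface protein with one amino acid changed can become invisible to antibodies on intact cells while still reaching the surface and working. Its altered fold probably conceals their binding sites.

Likewise, the immune receptor Siglec-1 grips sugars on its own cell, which hinders one antibody against it. Remove the sugars and staining rises, as though there were more receptor. Both stains depend on access as well as amount. Now consider your project.

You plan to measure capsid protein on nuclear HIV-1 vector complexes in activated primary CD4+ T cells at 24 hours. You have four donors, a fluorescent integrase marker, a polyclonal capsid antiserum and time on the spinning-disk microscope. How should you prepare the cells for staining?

Your capsids, like the receptor, have a partner in the way: the nuclear protein CPSF6. You could mistake their dimness for uncoating, just as the bacteriologist might infer failed export.

Removing the partner, however, isn't enough here. Although either the competitor PF74 or methanol works in HeLa-derived cells, yours require both, so each cell type needs validation. Give 15 µM PF74 for 2 hours, fix in 4% formaldehyde for 15 minutes, wash, and apply ice-cold methanol for 10 minutes. Shorten the pulse as far as a pilot allows, and check for lost nuclear spots against a DMSO control. Because PF74 can open capsids and shift complexes, reserve drug-free cells for location, integrity and DNA exposure.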